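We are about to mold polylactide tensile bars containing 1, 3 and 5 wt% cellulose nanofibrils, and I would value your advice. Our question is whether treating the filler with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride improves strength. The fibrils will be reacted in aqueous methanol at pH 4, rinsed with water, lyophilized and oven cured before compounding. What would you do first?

I would move the treatment to pH 8, premixing the silane for 2 h at room temperature and then stirring with fibrils for 24 h. For at least one nanofibril type, your acidic route leaves effectively no silane, so the bars might never test your question. At pH 8 its silane survives washing, although particles of around 10 µm are present too.

Make a little at each pH, wash the cured powders with water and ethanol, and compare their infrared bands near 2850 and 1467 cm⁻¹ with untreated filler. Unless pH 4 retains those bands, compound the pH 8 material once you confirm that it does.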